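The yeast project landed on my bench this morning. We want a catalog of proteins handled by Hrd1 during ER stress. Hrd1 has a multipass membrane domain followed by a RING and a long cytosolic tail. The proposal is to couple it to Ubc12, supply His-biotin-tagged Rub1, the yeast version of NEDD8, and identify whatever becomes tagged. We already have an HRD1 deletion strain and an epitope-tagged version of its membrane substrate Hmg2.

The decision that matters most is how much Hrd1 to include. Keeping all its helices seems safest for catching Hmg2, yet native architecture does not guarantee transfer. A multipass ligase lacking only its RING can make a nearly silent fusion, and a short soluble portion can succeed even on a membrane-anchored substrate. I will work in this order.

1. I will make three Ubc12 fusions at once, all lacking the RING. They will contain the smallest plausible binding segment of the tail, that segment extended through its neighboring interaction region, and the entire remaining protein.
2. I will put each into the deletion strain with tagged Rub1. A strain carrying unfused Hrd1 will set the baseline.
3. I will blot for the fusion and for total Rub1 conjugates, then purify tagged proteins under denaturing conditions and probe for Hmg2. A construct must raise overall labeling and modify the benchmark. A strong expression band alone does not qualify it.
4. I will grow large cultures for two qualifying constructs, if I have two, since boundaries can change the yield considerably. Nickel purification comes first, then streptavidin and mass spectrometry. Free Ubc12 and, if I can design one, a binding-defective fragment will reveal background.
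5. I will look for established Hrd1 partners among the hits, without assuming that the longer list is the better one.
6. I will test candidates against intact Hrd1 by endogenous co-immunoprecipitation, binding of purified proteins, and denaturing ubiquitination assays after changing Hrd1 levels.

The case for short fragments comes from qualitative evidence on mammalian AMFR, and it is unclear whether size or anchoring is responsible. Hrd1 also recognizes some substrates, including Hmg2, through its membrane domain, so an active tail fusion could miss them. In that event I will try another known substrate before advancing it, and describe the catalog as partial.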